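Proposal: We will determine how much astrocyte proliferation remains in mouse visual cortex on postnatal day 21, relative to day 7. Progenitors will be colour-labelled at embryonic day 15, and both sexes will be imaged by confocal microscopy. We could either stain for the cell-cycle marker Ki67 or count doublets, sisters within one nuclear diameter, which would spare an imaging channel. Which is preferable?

Review: The second option estimates how often something happens from how many cases are present at one moment. That comparison holds only if cases last equally long in both groups. Microbiologists meet this when counting bacteria inside macrophages: a strain that readily exits into antibiotic-containing medium leaves fewer to count, and is mistaken for one that is easily killed.

Your cells leave the count by moving away from their sisters. Slower departure in older animals would inflate the late estimate, and you would report substantial proliferation in a nearly quiescent population.

Please use Ki67. Doublets hold about 20% of labelled cortical astrocytes on days 4, 7 and 21 alike, even though division has almost ended by the last age. Separation slows with maturation, and fixed samples suggest that many pairs simply stay put. Report the Ki67-positive percentage of labelled astrocytes for each mouse, and describe any doublets without calling them recent divisions.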